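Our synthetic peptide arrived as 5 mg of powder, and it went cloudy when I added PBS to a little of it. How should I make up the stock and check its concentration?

Make a concentrated stock in water or DMSO and dilute it into buffer only when you need it. Cloudiness in PBS usually means that the peptide is hydrophobic or carries little net charge at that pH, and the salt encourages aggregation. Check the supplier's sheet for a solubility test first, then let the vial warm to room temperature, spin it down and experiment on a small portion.

Work out the net charge from the sequence. If it is positive, try water, then a little 10% acetic acid. If it is negative, try water, then a little 0.1 M ammonium bicarbonate. If it is near neutral or about half hydrophobic, go straight to dry DMSO, which would also be my default if unsure. Use DMF instead if it contains cysteine or methionine, since DMSO can oxidize them. Aim for 1 to 5 mM, and help it along with a few minutes in a sonicating bath.

For use, add the stock to buffer while mixing, keeping DMSO at about 1% or less and matching it in your controls. If it clouds again, lower the final concentration or move the pH further from its isoelectric point. Stubborn peptides often dissolve in 6 M guanidinium chloride, provided your assay tolerates the carryover.

To check the concentration, spin at top speed for ten minutes and read a dilution of the supernatant at 280 nm against a matched blank. The molar extinction coefficient is about 5,500 per tryptophan plus 1,490 per tyrosine for a 1 cm path. Appreciable absorbance at 320 nm warns of scattering aggregates. With neither residue, use 205 nm with a sequence-based coefficient, which won't work with DMSO or DMF present, or send a sample for amino acid analysis. Expect less than the weight suggests, because the powder is often only 60 to 90% peptide.

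Freeze single-use aliquots at minus 20 °C or below, and don't use the cloudy sample for anything quantitative.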